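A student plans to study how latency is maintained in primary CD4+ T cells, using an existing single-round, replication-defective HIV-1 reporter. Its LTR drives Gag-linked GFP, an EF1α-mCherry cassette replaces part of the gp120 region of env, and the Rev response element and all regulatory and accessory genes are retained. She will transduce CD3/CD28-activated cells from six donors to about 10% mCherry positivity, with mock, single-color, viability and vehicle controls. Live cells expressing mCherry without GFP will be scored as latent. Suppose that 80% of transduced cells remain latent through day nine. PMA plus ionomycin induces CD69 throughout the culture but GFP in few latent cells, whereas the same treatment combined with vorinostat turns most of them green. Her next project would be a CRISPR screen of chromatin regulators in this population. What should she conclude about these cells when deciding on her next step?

A red cell without green tells us that EF1α is active and that little Gag-linked GFP is being made. Calling it latent adds the assumption that the provirus could express normally. Gag production needs Tat to sustain transcription and Rev to export unspliced RNA, so a shortage of either could give the same color.

The 80% figure should make us question that assumption, because activated T cells usually favor HIV expression. Nine days allows productive cells to die and others to quiet down, which could enrich for real latency. However, many such cells should respond to PMA plus ionomycin. Would a stronger or longer stimulus help? CD69 is easily induced and does not prove maximal activation, but it rules out a failed treatment, and pushing these drugs further tends to add toxicity. Widespread deletion of GFP is also excluded, since most cells can turn green.

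Now consider where the cassette sits. The gp120 region lies within the intron separating the coding exons of both tat and rev. A strong promoter there can interfere with transcription from the LTR, and the full EF1α promoter brings its own splice sites, which could divert tat and rev messages. The genes can therefore be intact while their proteins are scarce, though results differ between labs on whether a cassette in this position depletes Tat and Rev and creates artificial latency.

It is tempting to think that vorinostat settles the matter in favor of chromatin. Yet Tat amplifies its own production, and Rev must assemble in multiple copies on the RNA, so GFP can respond very steeply to their levels. An extra push to transcription could carry a handicapped reporter over that threshold. True chromatin repression could give the same result, and a screen would return plausible chromatin hits in either case.

She should conclude that these cells carry an inducible reporter whose silence may well be imposed by its design. The mechanism is uncertain, but the risk is large enough to postpone the screen. Her next step should be to repeat the experiment in the same donors alongside a reporter with the marker outside the tat and rev intron, including vorinostat alone. If the large silent fraction and its dependence on vorinostat persist after the cassette is moved, the screen will have a much firmer basis.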